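A bare patch on a yeast plate after three days at 30°C usually means that two test proteins do not bind. Growth in this two-hybrid assay, however, also requires both proteins to persist, and nutrients in the agar probably hasten the destruction of some. Any indirect measure can miss positives when standard conditions undermine an intermediate step.

**Worked case.**

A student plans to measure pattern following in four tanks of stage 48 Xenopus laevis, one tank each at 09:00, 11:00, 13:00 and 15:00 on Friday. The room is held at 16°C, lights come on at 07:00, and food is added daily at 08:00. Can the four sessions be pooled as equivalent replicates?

This measure also passes through an intermediate step, and if that step varies between sessions, so will the share of positives missed. Swimming is to vision here what protein survival is to binding. Satiated tadpoles are often inactive, so all four scores will probably be low, perhaps most of all at 09:00. Pooling would understate vision and could disguise differences in fullness as tank variation.

Before pooling, give every tank the same fast of about 24 hours. On Thursday, end each tank's last meal at the hour of its Friday test by transferring the animals into clean medium. Cancel Friday's 08:00 feed, which would suit avoidance training but not this assay, and feed each tank once it is scored. The interval is a rule of thumb, so first confirm that it leaves most animals healthy and swimming.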